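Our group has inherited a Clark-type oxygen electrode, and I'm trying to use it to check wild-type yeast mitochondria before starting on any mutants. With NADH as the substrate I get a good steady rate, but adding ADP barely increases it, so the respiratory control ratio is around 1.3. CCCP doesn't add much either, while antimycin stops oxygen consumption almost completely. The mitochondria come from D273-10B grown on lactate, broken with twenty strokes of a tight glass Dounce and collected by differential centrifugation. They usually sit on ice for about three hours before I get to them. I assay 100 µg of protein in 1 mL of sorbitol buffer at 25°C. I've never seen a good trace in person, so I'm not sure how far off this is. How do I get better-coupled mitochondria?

Your mitochondria are most likely being damaged during preparation, and I would suspect the tight Dounce first. Good yeast mitochondria give a ratio of about 2 to 3 with NADH, with an obvious steepening after ADP and a slowing once it is used up. Antimycin sensitivity shows that the respiration is real, while the weak CCCP response suggests that the membranes are already leaky.

Try 10 gentle strokes with a loose pestle, accepting a lower yield. Homogenise in ice-cold 0.6 M sorbitol, 10 mM Tris at pH 7.4, 1 mM EDTA and 0.2% fatty-acid-free BSA, which binds uncoupling fatty acids. Keep spheroplasts in 1.2 M sorbitol beforehand, avoid overdigesting them, and use detergent-free glassware. Resuspend pellets with a cut tip and keep them at 10 mg/mL or more.

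The wait may contribute, although good preparations often survive three hours on ice. Assay immediately and again at three hours. Poor coupling from the outset implicates the preparation or assay, whereas a decline implicates storage.

Check the assay buffer too, since ADP cannot stimulate respiration without phosphate. I would use 0.6 M sorbitol, 20 mM HEPES, 10 mM potassium phosphate, 2 mM magnesium chloride, 0.5 mM EGTA and 0.1% BSA at about pH 7. Your temperature is fine, but 200 µg of protein will give clearer slopes. Add 1 to 2 mM fresh NADH, record for a minute, then add 100 to 150 µM neutralised ADP. Finish by titrating CCCP in 1 µM steps, because excess inhibits respiration.

With an inherited chamber, residual uncoupler is also worth excluding. CCCP sticks to plastic, so wash the chamber, stopper and stirrer with ethanol if the materials tolerate it, then BSA solution and water.

For the quickest diagnosis, split one batch of spheroplasts between the old and gentle methods, and run both before any CCCP enters the cleaned chamber. If both remain poor, halve the Zymolyase and follow digestion by the loss of turbidity in water.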